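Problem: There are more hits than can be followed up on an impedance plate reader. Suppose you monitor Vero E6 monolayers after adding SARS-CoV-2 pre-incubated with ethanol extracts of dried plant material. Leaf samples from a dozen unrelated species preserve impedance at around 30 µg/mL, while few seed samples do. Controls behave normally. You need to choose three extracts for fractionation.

Hits clustered in unrelated leaves suggest a shared constituent. Pheophorbide A, formed as chlorophyll breaks down, can account for all the protection at this dose when present at a few tenths of a percent. Taking the best traces could mean isolating it three times.

**Check:** Its activity is not consistent across labs. Measure it in your hits by HPLC at 650 nm and run pure compound over that range with identical illumination. Include a strictly light-protected plate, since it is a photosensitizer, and standardize illumination if protection falls. If it is inactive with usual handling, rank by protection.

**First remedy to try if it is active:**

1. Build its curve from three independent impedance runs.
2. Test five extract doses from about 2 to 100 µg/mL, with virus-free wells to reveal toxicity or raised signal.
3. Calculate protection as (sample − virus control) / (cell control − virus control).
4. Predict protection from dose × pigment mass fraction, diluting if it nears 100%.
5. Fractionate extracts above 80% protection whose excess is significant after multiple-comparison correction and repeats independently.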